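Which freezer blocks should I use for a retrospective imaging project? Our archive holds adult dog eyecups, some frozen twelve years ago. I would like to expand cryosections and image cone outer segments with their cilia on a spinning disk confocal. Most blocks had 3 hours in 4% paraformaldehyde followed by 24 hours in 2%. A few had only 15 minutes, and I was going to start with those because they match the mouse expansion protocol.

Pick the blocks fixed for 3 hours plus 24 hours. It is natural to worry that extra crosslinking will stop the tissue from swelling, but retina fixed this way still expands about fourfold, with centrin and CEP290 in their usual positions. Brief fixation is the greater risk, because canine outer segments emerge badly damaged.

Long-fixed material remains usable after more than a decade frozen. Cut it at 20 µm and anchor overnight in 2% acrylamide with 1.4% formaldehyde at 37°C. Allow 90 minutes in monomer without initiators, then polymerize with initiators for 45 minutes on ice and an hour at 37°C. Before expanding and staining, denature in SDS buffer at 95°C for 90 minutes. Resist shortening that step for thin sections.

Expect mild outer segment damage, probably from sectioning, and assess it against a neighboring unexpanded section using cone arrestin and rhodopsin. Tubulin alone can look fine in damaged cells. If exact cone shape is your main readout, seek new eyes, fix them on the same long schedule and use unfrozen punches.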